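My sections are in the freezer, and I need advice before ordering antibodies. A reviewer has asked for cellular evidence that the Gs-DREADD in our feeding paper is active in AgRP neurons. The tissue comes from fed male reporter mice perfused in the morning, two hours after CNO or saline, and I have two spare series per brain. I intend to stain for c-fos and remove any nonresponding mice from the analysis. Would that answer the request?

Stain the first series for phosphorylated CREB (pCREB), and keep every mouse regardless of c-fos. In AgRP neurons, a Gs-DREADD can engage CREB and prolong eating for days while c-fos remains at control levels, so your rule could discard true responders.

For each brain, divide the number of pCREB-positive reporter cells by all reporter cells, then report the CNO-minus-saline difference with its confidence interval. Base any additional cohort's size on that measure. Because this dissociation has had little testing, use the second series to check c-fos as a secondary outcome.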